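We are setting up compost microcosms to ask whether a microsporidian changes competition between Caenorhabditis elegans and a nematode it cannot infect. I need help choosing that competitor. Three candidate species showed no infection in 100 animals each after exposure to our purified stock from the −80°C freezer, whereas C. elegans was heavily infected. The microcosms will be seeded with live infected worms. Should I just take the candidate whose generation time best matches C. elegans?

Choosing now could put a weak host in the role of your non-host. Frozen spores can lose the ability to infect a marginal species and still infect C. elegans heavily. Your microcosms will contain newly shed spores, so you might attribute effects of infection to competition.

First rescreen the candidates. Grow infected cultures and have larvae ready from two or more strains per species, including those you would use. Purify, filter away worms and eggs, count, and inoculate that same day. Apply matched standard and higher doses, with C. elegans and no-spore controls, and repeat with about three independent preparations. Look for meronts and spores at around 72 hours at 23°C, then at 120 hours if negative, noting spore age and counts.

Drop any candidate that becomes infected, as it is weakly susceptible, and match generation times among the rest. Zero in 100 gives a 95% upper bound near 3%, for that inoculum alone.

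Support for the storage effect is slight. If a candidate turns positive, freeze part of that preparation and repeat the same exposure later to check.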